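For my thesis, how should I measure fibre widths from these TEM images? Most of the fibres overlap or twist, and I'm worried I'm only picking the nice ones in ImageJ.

Let a grid choose the fibres for you, and fix your exclusion rules before measuring. That removes most of the selection bias and gives you a method you can defend.

1. Use images from several grid squares, ideally from three independent preparations. Keep the stain and magnification consistent, with at least 10 pixels across a fibre. If you photographed only attractive areas, take more at preset stage positions or state that limitation.
2. Calibrate with Analyze > Set Scale, and have someone disguise the filenames if you're comparing samples.
3. Add an overlay with Analyze > Tools > Grid, ticking Random Offset. Measure wherever a fibre crosses a horizontal line, choosing a spacing that gives 10 to 20 crossings per image.
4. Skip a crossing only if overlap or poor focus hides an edge, and log why. Record bundles as a separate category.
5. Draw a line perpendicular to the fibre, about 5 to 10 pixels thick to average noise, and use Plot Profile. Take each edge halfway between the fibre and adjacent background intensities. Save every line in the ROI Manager so you can revisit it.
6. Measure twisted fibres where the grid lands, but tag them. For regular ribbons, also report the maximum width and crossover spacing, since the narrow points are edge-on views.

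Aim for roughly 100 to 200 measurements per condition. Show a histogram with the median and interquartile range, and compare conditions using one summary value per preparation, because fibres in one image aren't independent replicates. In your methods, give the fraction excluded and note that these are dried widths, with longer fibres sampled more often.

If most crossings are unreadable, make sparser grids with a shorter adsorption time or a five- to tenfold dilution, checking that the morphology survives. To see whether your worry was justified, run this on five images you've already measured by eye and compare the distributions.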